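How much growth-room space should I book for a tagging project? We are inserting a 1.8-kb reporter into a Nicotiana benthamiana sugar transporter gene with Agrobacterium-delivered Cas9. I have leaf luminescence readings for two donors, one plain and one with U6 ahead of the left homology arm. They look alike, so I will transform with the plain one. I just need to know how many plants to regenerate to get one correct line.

For a 95% chance of at least one line, regenerate ln(0.05)/ln(1−p) plants, where p is the knock-in frequency. That means about 100 plants at 3%. A plain donor may give no lines in a batch that size, so settle the donor before booking.

Your readings cover only one placement of U6. It can do nothing on the left yet raise knock-in severalfold on the right. Build a third donor with U6 outside the right arm, reading backward toward the insert. In all three, flank the entire module with guide sites for release from the T-DNA.

Infiltrate them with identical Cas9 and guides, using an intron-containing, in-frame reporter. After two days, divide each signal by the plain donor's. Do this in at least three independent experiments and transform with the winner. Evidence for the right end is thin, so your locus could differ, but choose that design if you cannot screen.

Leaf ratios rank donors without giving you p, so budget cautiously. Count a line only after sequencing both junctions from outside the arms and checking full-length insertion and inheritance.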